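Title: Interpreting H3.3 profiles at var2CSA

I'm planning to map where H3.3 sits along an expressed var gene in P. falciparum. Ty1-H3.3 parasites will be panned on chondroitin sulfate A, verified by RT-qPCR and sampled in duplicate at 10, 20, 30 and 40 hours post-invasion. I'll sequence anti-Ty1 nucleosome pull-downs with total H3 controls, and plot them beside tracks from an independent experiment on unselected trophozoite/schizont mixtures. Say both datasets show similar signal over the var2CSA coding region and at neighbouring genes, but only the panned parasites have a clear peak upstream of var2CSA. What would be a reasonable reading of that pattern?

The anti-Ty1 signal reflects how many tagged nucleosomes are recovered and sequenced from a position, averaged over the population. Because var expression is mutually exclusive, the panned culture mainly reports active var2CSA, while the unselected culture should mainly report the silent locus. If H3.3 had no relationship with activity, the two should have similar profiles once stage and recovery are accounted for.

One alternative source of a peak is differential recovery. Upstream regions in P. falciparum are extremely AT-rich, so differences in nuclease digestion or library amplification could erase them from one experiment while sparing coding sequence. To explain this result, however, the loss would have to be large and fairly selective for var2CSA. General AT bias should also affect neighbouring intergenic regions, and greater nucleosome recovery should raise total H3 too. Similar neighbouring profiles and a peak that survives H3 normalisation would make this explanation unlikely. Ordinary coverage upstream in the unselected dataset would show that a peak could have been detected there.

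Stage is the other plausible source, since var transcription peaks in rings and the comparison culture contains later parasites. A peak confined to 10 or 20 hours could reflect age alone. The time course addresses this directly, because the 30 and 40 hour samples approximately match the unselected mixture.

The reasonable reading is that upstream H3.3 is associated with the active var2CSA promoter, whereas coding-region H3.3 is present largely regardless of expression. Persistence at 30 and 40 hours, after transcription subsides, would support association with a poised state and be compatible with a role in epigenetic memory. It would not establish that H3.3 causes activation or memory, and comparisons between the independent experiments should rest on profile shape rather than exact peak height.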